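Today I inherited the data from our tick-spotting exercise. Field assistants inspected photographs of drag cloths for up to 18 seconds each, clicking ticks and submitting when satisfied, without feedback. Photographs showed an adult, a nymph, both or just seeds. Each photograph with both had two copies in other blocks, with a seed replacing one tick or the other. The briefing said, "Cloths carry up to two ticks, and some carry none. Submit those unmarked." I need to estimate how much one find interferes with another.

My estimate of subsequent search misses will rest on accuracy for lone ticks, so I should first consider what the assistants expected. When people are assured of a target and get no feedback, they keep going until their first find. This raises the baseline without a matching gain on pairs, and the estimate swells.

Here the briefing said that some cloths carry none and explained how to submit them. An assistant who saw nothing was free to stop. That source of inflation is absent, so I will use the ordinary analysis.

First, I will link each two-tick photograph to its two single-tick copies. They share the same clutter and tick positions, which makes the comparison fair. The seed-only photographs do not enter the hit rates.

Second, I will calculate three proportions for each assistant. A is the hit rate for lone adults, N is the hit rate for lone nymphs, and B is the proportion of two-tick photographs on which both were clicked.

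Third, I will compute A × N − B. The product gives the rate of finding both under independent detection, so a positive difference means that pairs were completed less often than expected. I will average these individual differences and give a confidence interval.

Fourth, I will make the routine comparison of total search times on single-tick hits and misses, entering timeouts as 18 seconds, and tally false clicks. Broadly similar times are what I would expect from people willing to leave a cloth unmarked.

Finally, I will report A, N and B beside the estimate and reproduce the briefing word for word. Any such estimate reflects what searchers were led to expect, and readers will need that information to compare it with their own. Nothing in this setup calls for new instructions or fresh data, so I can start on the calculation now.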